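Slowness and failure look alike until you have waited long enough. Stimulate a fly brain with light or heat, and its activity genes are well induced within an hour. Use potassium on a dissected brain, and at that hour you see mostly stress genes. For reasons still unknown, the fuller response takes about ninety minutes. The borrowed timetable hides it.

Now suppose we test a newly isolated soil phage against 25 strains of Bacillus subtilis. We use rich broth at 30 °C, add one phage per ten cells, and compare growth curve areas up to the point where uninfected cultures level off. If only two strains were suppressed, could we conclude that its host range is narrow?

Again we are timing a newcomer by a rule that suits fast performers. Our phage may be the potassium, and the plateau the premature harvest. Any strain that lyses later would sit among your 23 negatives, making the range look too small.

So you could claim only that two strains are suppressed early. Some phages lyse cultures only after the control enters stationary phase. We know this for certain Pseudomonas jumbo phages, and can only suspect it here. To find out, integrate from zero to 24 hours, and look for strains whose area now falls below 0.8 of their own control's, beyond ordinary scatter. Run longer if they are still declining relative to controls, and confirm hits by plating dilutions. Then report two things separately: how many strains are suppressed, and how soon.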